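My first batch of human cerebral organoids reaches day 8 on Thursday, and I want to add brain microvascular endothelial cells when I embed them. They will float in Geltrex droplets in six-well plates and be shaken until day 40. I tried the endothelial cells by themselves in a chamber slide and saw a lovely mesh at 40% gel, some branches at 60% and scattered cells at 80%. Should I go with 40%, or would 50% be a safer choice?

Start at 80%. Your slide shows whether cells connect inside gel, but the droplet only carries them temporarily. As it degrades and the organoid grows, they reach its surface, form networks and extend inward. The droplet must also withstand transfers and shaking, and 60% already breaks easily. Going up to 95% tends to give sparse, discontinuous vessels.

Suspend the cells at 10 million per mL in cold endothelial medium. Mix 5 µL with 20 µL of Geltrex per organoid on ice. Embed on dimpled Parafilm, set for 30 minutes at 37°C and rinse gently into anti-adherence-treated plates.

Feed with one part endothelial medium to seven parts organoid medium, plus 50 ng/mL VEGF. Use expansion medium for three static days, then the maturation mixture at about 85 rpm, replacing it every three to four days.

The concentration comparison behind this comes from one laboratory and line. Check neighboring concentrations on shaken organoids at 2,000 cells per µL, recording intact droplets, CD31 networks and ingrowth. Dilute only if networks are inadequate and the softer droplets survive.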